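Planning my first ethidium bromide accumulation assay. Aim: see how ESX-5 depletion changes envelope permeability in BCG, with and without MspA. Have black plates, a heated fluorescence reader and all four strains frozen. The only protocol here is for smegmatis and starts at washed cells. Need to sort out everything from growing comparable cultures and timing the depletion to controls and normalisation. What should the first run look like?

Run a pilot with all four strains, with and without ATc. Grow starters in 7H9/ADC/Tween with selection, then split into 0 or 100 ng/mL ATc (assuming Tet-off). Keep them dark, refresh ATc every 48 hours and aim for OD600 0.6 to 0.8 on day five. Save pellets to confirm depletion.

Both copper and zinc in 7H9 can inhibit MspA-carrying ESX-5 knockdowns in M. tuberculosis, and possibly BCG, while sparing wild type with MspA. If yours lags behind its empty-vector counterpart without ATc, try growing all four in homemade 7H9 lacking both metals, keeping the iron.

Wash and resuspend in PBS with 0.05% Tween 80. Use triplicate 200 µL wells at OD 0.4 with 0.4% glucose and 1 µg/mL ethidium bromide, added last. Read every minute for an hour at 37°C (excitation 530 nm, emission 590 nm).

Include dye-only and cell-only blanks, heat-killed cells to set gain, and 50 µg/mL verapamil to gauge efflux. Subtract blanks, normalise to measured OD and compare initial slopes, then repeat with three independent cultures.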